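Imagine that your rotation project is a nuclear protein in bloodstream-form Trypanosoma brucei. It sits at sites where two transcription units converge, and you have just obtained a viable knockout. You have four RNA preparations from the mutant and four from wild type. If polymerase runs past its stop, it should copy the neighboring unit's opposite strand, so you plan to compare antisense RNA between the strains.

Your most important decision comes before sequencing. Divide every tube in two. Make a stranded poly(A) library from one half and a stranded, random-primed, rRNA-depleted library from the other.

Why pay twice, when depletion sounds so complete? Because these libraries expose different failures. Take away the histone variant H4v, and depleted libraries show up to about twice the antisense across whole units, while poly(A) libraries hardly move. Take away base J, and poly(A) libraries show peaks near the stops, while depleted libraries hardly move. Depletion starts with ten to a hundred times more antisense, so you are probably listening for one voice in a crowd. Treat those sizes as rough, since direct evidence is limited, and check them in your wild type.

Now count each strand in five-kilobase windows, convert to reads per million mapped, and plot mutant over wild type for each library type. Look for local peaks, then for raised plateaus. Always say which fraction showed the change, and remember that you have measured accumulated RNA. Demonstrating readthrough itself takes nascent RNA.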